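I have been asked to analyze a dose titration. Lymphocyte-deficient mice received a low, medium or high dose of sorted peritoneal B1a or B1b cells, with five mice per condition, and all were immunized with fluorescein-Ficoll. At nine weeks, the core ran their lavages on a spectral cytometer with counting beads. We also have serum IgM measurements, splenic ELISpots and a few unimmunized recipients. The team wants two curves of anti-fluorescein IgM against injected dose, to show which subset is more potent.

Injected dose may be a poor description of these mice after nine weeks. A B1a inoculum can yield both subsets, while a B1b inoculum usually remains mostly B1b. The two curves could then overlap even if CD5-negative cells did most of the work, and expressing IgM per recovered B cell would still lump them together. What I most need on the horizontal axis is how many cells of each kind each mouse ended up with.

1. I will match every serum to its own lavage file.
2. After unmixing, I will select live CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative events. CD5 comes last, with its cutoff taken from the staining control and intact wild-type cells.
3. The beads give me total live cells per lavage. Multiplying by each subset's fraction of live cells gives the B1a and B1b numbers, which I will display by inoculum and dose before reading any titers.
4. I will use total IgM to confirm functional reconstitution.
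5. I will plot anti-fluorescein IgM against each number and calculate Spearman correlations. I will mark the conditions and look inside them, since dose alone could create a pooled trend.
6. If enough mice are usable and the two counts are not tightly correlated, I will fit log(specific IgM) = a + b × log(B1a + 1) + c × log(B1b + 1) and compare b with c. Otherwise I will just describe the plots.

Antibody that rises with B1b number under both inocula would implicate CD5-negative cells, unless total B1 number does equally well, which would suggest engraftment. Responders can move to the spleen and lose CD5 on activation, so I will also consult the ELISpots and the unimmunized mice. Without marked donors, I cannot distinguish conversion from outgrowth.

This concern rests on little evidence, and experience varies among labs. Step 3 is my check, and if the grafts stayed true, the requested curves are fine.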